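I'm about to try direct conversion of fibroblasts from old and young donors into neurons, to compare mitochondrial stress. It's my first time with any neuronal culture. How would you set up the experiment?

I'd use doxycycline-inducible NGN2 and ASCL1 on a single lentiviral vector, following the Mertens and Gage protocol, which retains much of the donor's age signature. Pilot it with one young and one old line first, since keeping the cells attached and alive takes practice. Then aim for at least five or six donors per group, matched for sex, biopsy site and passage, ideally below passage 15 and all mycoplasma-free.

With lentiviral approval in place, transduce, select with puromycin (around 1 µg/mL, confirmed by a kill curve), and freeze stocks. Grow the cells to dense confluence, then switch to DMEM/F12 and Neurobasal with N2, B-27, 2 µg/mL doxycycline and the published cocktail, including SMAD inhibitors, a GSK3 inhibitor and cAMP activators. Feed every two to three days for three weeks. Sort for PSA-NCAM, replate on polyornithine and laminin, and allow another week or two in medium with BDNF and GDNF. Use gentle half changes, because neurons peel easily, and fill the outer wells with PBS.

Measure conversion for every donor with TUJ1 and MAP2 or NeuN. Old lines often convert less well, so leftover fibroblasts can masquerade as an age effect. For that reason I'd start with single-cell imaging, using 10 to 20 nM TMRM for membrane potential, with FCCP as the control, plus MitoSOX and mitochondrial morphology. Compare baseline with a mild rotenone challenge titrated in the pilot, using antioxidant-free B-27 during the assay. Run young and old together in every batch, include their unconverted fibroblasts, and average two or three conversions per donor. Your n is the number of donors.

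If old lines convert poorly, try ASCL1 and BRN2 with REST knockdown. Conversion with miR-9/9* and miR-124 is slower but useful for specific subtypes. Save Seahorse until yields are good, as it needs many purified cells. Allow about two months for the pilot, and start with several times more fibroblasts than seems necessary, because sorting and replating lose many.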